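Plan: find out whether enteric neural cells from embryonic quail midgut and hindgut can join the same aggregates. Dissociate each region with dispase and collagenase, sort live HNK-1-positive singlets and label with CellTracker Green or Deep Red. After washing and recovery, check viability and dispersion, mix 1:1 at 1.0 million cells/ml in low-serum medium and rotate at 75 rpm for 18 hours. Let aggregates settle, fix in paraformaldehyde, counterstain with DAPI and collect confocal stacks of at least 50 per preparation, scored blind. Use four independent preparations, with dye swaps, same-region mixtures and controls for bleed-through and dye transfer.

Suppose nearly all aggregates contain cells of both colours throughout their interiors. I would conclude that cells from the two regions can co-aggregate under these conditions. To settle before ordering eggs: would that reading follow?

At a million cells per millilitre, neighbours start roughly 100 micrometres apart. With cells about ten micrometres wide and gentle swirling, I estimate that each meets another every few minutes, give or take an order of magnitude. Eighteen hours should allow ample encounters, and about half of the early ones will be between colours. Chance collision thus supplies the opportunity to mix, but cells must still adhere to stay together under rotation.

Could the enzymes have erased a regional difference in adhesion? Dispase and collagenase are relatively gentle, and surface proteins are generally replaced over hours, so recovery and overnight culture allow considerable repair. Some early indiscriminate sticking, or an effect of bound HNK-1 antibody, remains possible. Likewise, sorting into separate domains might take longer than eighteen hours. These points would matter for a claim of equal affinity or of behaviour in the embryo, but the proposed conclusion is only that these prepared cells can join the same aggregates.

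I next consider whether the colours could mislead. Eighteen hours allows perhaps one or two divisions, giving at most roughly fourfold dilution, which CellTracker labelling normally tolerates. Fading would tend to hide mixing anyway. Dye transfer and bleed-through could create false mixing, but both have controls, and the swaps address effects of either dye.

Finally, settling and fixation might press separate aggregates together. That should produce adjoining single-colour lobes, however, and minutes of settling are too short for cells to intermingle deeply. Confocal stacks with nuclear staining can distinguish such lobes from mixed interiors. Leftover tissue fragments cannot explain both colours, since the regions are sorted as singlets and labelled separately. Occasional trapped dead cells are also unlikely to account for mixing throughout nearly every aggregate from viable starting populations.

I am confident that the risk of a false reading is small. The stated result would support co-aggregation of midgut and hindgut cells under these conditions, so I would order the eggs and go ahead as planned.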